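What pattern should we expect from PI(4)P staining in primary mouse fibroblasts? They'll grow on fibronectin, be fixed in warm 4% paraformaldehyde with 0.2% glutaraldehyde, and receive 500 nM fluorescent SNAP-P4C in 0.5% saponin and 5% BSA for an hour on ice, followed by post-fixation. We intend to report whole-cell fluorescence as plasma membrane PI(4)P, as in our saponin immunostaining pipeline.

Your analysis assumes that a preparation keeps its selectivity when the detector changes. Yet two reagents for one target can reveal different portions of it. Antibodies show mainly plasma membrane after saponin, but if your probe sees more, whole-cell fluorescence will overstate that pool, and a Golgi change could be misreported as a surface change.

In HeLa, your recipe labels plasma membrane, Golgi and endosomes together, with no digitonin needed. I suspect fibroblasts will look similar, but the cause of the difference is unknown and the evidence mostly qualitative, so check. Add markers for all three compartments and treat separate coverslips with 100 nM inhibitor for 30 minutes. GSK-A1 should mainly dim the plasma membrane, PI4KIIIβ-IN-10 the Golgi, and PI-273 the endosomes and some Golgi. If they do, measure each pool through its own mask in the same cells.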